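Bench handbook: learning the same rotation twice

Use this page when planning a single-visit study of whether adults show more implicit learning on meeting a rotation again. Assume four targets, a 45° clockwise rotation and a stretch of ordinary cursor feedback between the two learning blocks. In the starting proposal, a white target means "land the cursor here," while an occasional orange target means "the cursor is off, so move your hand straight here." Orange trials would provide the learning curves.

The colour cue makes people switch repeatedly between aiming and probing. In such tasks, probes can rise faster during relearning despite a smaller final aftereffect. That gain has only borderline, post hoc support, but it makes orange trials an unsafe measure of savings.

1. Record 10 no-feedback and 10 ordinary cycles of four reaches to establish baseline.
2. Clamp the cursor 15° off target for 100 cycles, instructing people to ignore it and reach straight. This removes the switching.
3. Add 10 no-feedback cycles, which reveal decreases that probes can miss.
4. Wash out for 60 cycles to limit carryover. Reverse the clamp until median direction holds within 5° of the target for six cycles, then give at least 30 ordinary cycles.
5. Repeat steps 2 and 3 with identical pauses, keeping forgetting comparable.
6. Give a control group matched ordinary practice before its first clamp, because that feedback alone suppresses adaptation.
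7. Compare cycles 3–7, the last ten and the first aftereffect cycle, both between exposures and against the control.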